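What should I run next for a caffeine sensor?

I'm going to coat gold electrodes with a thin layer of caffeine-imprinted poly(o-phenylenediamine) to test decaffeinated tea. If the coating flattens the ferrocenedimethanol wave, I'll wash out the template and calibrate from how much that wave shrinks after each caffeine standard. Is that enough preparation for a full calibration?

Choose your probe after washing out the caffeine. A thin film can block a probe while the template is present, then let it through and barely register rebinding.

Record cyclic voltammograms of ferrocenedimethanol, hexaammineruthenium and ferricyanide on bare, coated, extracted and incubated electrodes. Include non-imprinted films and caffeine-free incubations, since adsorption and soaking can also lower currents. For each probe, calculate (I₀ − I)/I₀ from the extracted film's peaks before (I₀) and after (I) incubation. Calibrate with the probe whose imprinted response most clearly beats both controls, whatever its charge.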